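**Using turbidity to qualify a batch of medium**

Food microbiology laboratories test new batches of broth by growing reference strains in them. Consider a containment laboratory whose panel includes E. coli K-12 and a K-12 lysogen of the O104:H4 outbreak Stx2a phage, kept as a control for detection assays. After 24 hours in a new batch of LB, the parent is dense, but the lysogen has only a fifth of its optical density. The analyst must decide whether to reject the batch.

Most analysts would first supplement or replace the broth, reasoning that the lysogen needs a nutrient it lacks. However, this result can occur in perfectly good LB. K-12 carrying this phage or a close relative can grow as fast as its parent, peak near the onset of stationary phase, and decline to about 10-30% of the parent's final OD. The likely cause is prophage induction and lysis, even with no inducer present. An endpoint cannot distinguish that history from poor growth.

First, and most importantly, record complete 24-hour curves for both strains in the new batch and an accepted one, under the same aeration. Report doubling time, peak OD, final OD and fractional loss, 1 − final/peak. Take the timing and depth of any decline from these curves.

Second, in each medium, assay a phage gene and a chromosomal reference by qPCR in the exponential starter and the final whole culture, including its liquid. Use these formulas:

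ΔCt = Ct(phage) − Ct(reference)

ΔΔCt = ΔCt(final) − ΔCt(starter)

Fold increase = 2^(−ΔΔCt)

Third, read the measurements together. Falling OD with a copy increase of orders of magnitude supports induction. If the batches give matching curves and the parent meets its specification, the lysogen's low endpoint is no reason for rejection.

Fourth, if a nutritional defect is still suspected, repeat both measurements in minimal media with single carbon sources. Defects that do not track copy increases suggest a separate metabolic cost. Where LB carryover produces two growth phases, fit the doubling time to the second.

Finally, confirm by colony PCR that survivors retain the prophage. Viable counts across the decline give an additional check on cell death.

The evidence for this behavior is limited, and its trigger is unknown. Do not assume it for other Stx2a phages, unrelated or defective prophages, recA-deficient hosts or different aeration. Uninduced 933W lysogens, for example, can release no detectable phage. For any new control strain, identify the phage and measure uninduced release alongside a pilot curve.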